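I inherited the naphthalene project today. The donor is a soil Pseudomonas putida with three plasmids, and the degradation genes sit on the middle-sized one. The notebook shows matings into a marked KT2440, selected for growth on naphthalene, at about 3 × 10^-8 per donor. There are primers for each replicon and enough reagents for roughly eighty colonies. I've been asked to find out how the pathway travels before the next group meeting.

What catches my eye is very rare transfer measured in just one recipient. I could be collecting rearrangements, and eighty KT2440 colonies might merely repeat that strain's bias. Even recA⁻ E. coli recipients can recover different products, although reports conflict and I'll have to check Pseudomonas myself.

I'll spread the eighty over three counterselectable laboratory lineages, using shared donor cultures, and compare their replicon patterns. Afterward I'll transform each distinct product into one plasmid-free strain and repeat the mating. Far higher transfer would suggest that rearrangement was the slow step.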